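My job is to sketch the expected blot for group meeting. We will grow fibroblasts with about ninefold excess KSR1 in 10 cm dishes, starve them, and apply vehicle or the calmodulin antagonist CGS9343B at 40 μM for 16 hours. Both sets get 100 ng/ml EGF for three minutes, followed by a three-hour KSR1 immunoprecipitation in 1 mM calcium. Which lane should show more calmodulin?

My hand wants to draw a fainter band under the word "antagonist". But both lanes are snapshots taken after a signal, and I haven't asked what the signal does to binding. If it drives two proteins apart, then interfering with it leaves them paired. An inhibitor can then appear to promote binding merely by keeping things as they were.

I can't deduce which way EGF pushes this pair, so I have to rely on what is known. Calmodulin sits on KSR1 in starved cells of this line, and EGF dislodges it within a minute, for at least ten minutes. CGS9343B prevents that departure and doesn't change resting binding. Nor should three hours in lysate even things out, because this difference withstands hours in calcium buffer. With only my two lanes, the group could easily decide that the drug recruits calmodulin.

So I'll draw an almost empty vehicle lane and a clear band in the drug lane. Beside them I'll add unstimulated vehicle and unstimulated drug, both about as strong as that band. I'll propose an EGF-only series at 0, 1, 5 and 10 minutes first, followed by three independent repeats of all four conditions. With calmodulin divided by precipitated KSR1, and resting vehicle scaled to 1, stimulated minus resting should be about −1 for vehicle and about 0 for drug.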